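Can a label change the thing it labels? In one misshapen fission yeast mutant, a fluorescent tag for the actin skeleton partly corrects cell shape, probably by altering actin dynamics. A helpful supplement may then look useless, because even untreated cells start out improved.

Similarly, glowing probes that bind an engineered RNA can raise its abundance, probably by stabilising it. This depends on dose and cell line, so a probe harmless in one line can mislead in another. Both tools are unintended treatments. Now to your plan.

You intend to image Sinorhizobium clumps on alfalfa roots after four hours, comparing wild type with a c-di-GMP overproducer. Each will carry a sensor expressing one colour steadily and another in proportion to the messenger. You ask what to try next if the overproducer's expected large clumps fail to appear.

Your sensor, like the yeast tag, works inside the cells building the structure you score. As with the RNA probes, dose may matter, but your bacteria set their own, so you can't simply load less. The overproducer gets most. In squid, a sensor that behaves in culture can disrupt such a Vibrio strain's aggregates, possibly through expression burden. I would suspect falsely small clumps on roots too.

Before changing your hypothesis, rebuild both strains with constitutive GFP alone. Inoculate separate plants, matching dose and timing, and measure morphology there. Compare clump area, number and compactness with the sensor versions, starting with the overproducer, and keep root c-di-GMP readings only for strains that match.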